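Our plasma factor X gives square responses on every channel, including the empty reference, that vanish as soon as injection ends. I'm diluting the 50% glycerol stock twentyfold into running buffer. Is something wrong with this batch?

Nothing here suggests a bad batch. A twentyfold dilution leaves 2.5% glycerol, which raises the refractive index enough to give roughly 3,000 RU. That bulk shift appears on every channel and disappears when the injection ends, just as you describe. To confirm it, dilute protein-free 50% glycerol twentyfold into running buffer and inject it. You should see much the same square.

There are three ways to fix it, in my order of preference:

1. Exchange the factor X into running buffer with a spin desalting column, using a second pass if a step remains. Remeasure the concentration, taking an A280 of about 1.16 for 1 mg/mL, or 17 µM. Exchange only the day's supply, since it stores better in glycerol.

2. If you can't spare the protein, add 2.5% glycerol to the running buffer. Make the top sample with glycerol-free buffer, then dilute onward in the glycerol-containing buffer so that every sample matches. Even a 0.1% mismatch gives over 100 RU, so subtract both the reference and matched blanks.

3. If the affinity allows it, dilute the stock 500-fold or more, which brings the shift down to a size that referencing can usually handle.

Don't judge binding from the current traces, because small subtraction errors on such a large shift can hide or mimic it. Once the buffers match, look for a reference-subtracted response that rises with concentration and begins to saturate. Weak, fast binding can still look square, in which case fit the plateaus for KD.

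If nothing remains after subtraction, check that your buffer contains 2 to 5 mM calcium and no EDTA, since many factor X interactions depend on it. Then test the surface with a known binder before replacing the protein.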